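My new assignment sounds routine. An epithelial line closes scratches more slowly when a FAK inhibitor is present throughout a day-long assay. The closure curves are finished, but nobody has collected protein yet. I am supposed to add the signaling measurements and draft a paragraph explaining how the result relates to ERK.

Writing "the inhibitor slowed migration by reducing ERK activity" could get the sign backwards. Even hedging that compensation might blunt the decrease would miss a possibility. Caco-2 cells given PF-573228 can show less FAK phosphorylation and slower movement alongside phospho-ERK that is up within the hour and around double after a day. Other labs see it drop or stay level in different systems. My paragraph will have to wait for measurements in our line.

What do I need? Above all, I need an early look and a late look. I'll lyse at roughly one hour and at the closure endpoint, with vehicle cultures stopped at the same moments. With only the first, I could miss rebound. With only the last, I could mistake temporary suppression for no effect. Dose, serum, confluence and length of exposure must match the scratch assay.

I also need evidence of inhibition that doesn't depend on ERK. That is FAK-pY397, so every treatment gets blotted for both kinases, phosphorylated and total. This holds if I add a MEK inhibitor too, since blocking downstream can increase FAK phosphorylation.

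The number to plot is treated phospho/total divided by vehicle phospho/total, separately for each kinase and time. I'll commit to two-sided tests now and size the experiment from pilot scatter, watching the late ERK values especially.

What if the two times disagree? Then I'll sample between them to locate the crossover and examine closure rates before and after it.

What if ERK is above baseline? I'll run a concentration series and knock down FAK independently. Agreement would point toward FAK itself, whereas a rise confined to high drug concentrations would make me suspect another target. Loss of negative feedback can go into the draft only as an untested idea.

Then I'll write the paragraph, reporting FAK, ERK and closure as three separate observations.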